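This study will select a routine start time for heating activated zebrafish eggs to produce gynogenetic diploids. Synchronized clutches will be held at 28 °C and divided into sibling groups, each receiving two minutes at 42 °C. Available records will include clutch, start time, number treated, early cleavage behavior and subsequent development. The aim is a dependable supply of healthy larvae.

The primary outcome will be normal, confirmed gynogenetic diploids with inflated swim bladders per treated embryo. Stall frequency and type will not determine the choice, because health depends on the stage heated. We expect the greatest tolerance near 18 minutes, in the brief gap between pronuclear fusion and prophase, which we will locate by staining. Starts spaced two minutes apart will be compared within clutches against the customary 13 and 22 minutes. We will not interpolate, since that can conceal the peak. A yield advantage remains unproven, so every denominator will be reported.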